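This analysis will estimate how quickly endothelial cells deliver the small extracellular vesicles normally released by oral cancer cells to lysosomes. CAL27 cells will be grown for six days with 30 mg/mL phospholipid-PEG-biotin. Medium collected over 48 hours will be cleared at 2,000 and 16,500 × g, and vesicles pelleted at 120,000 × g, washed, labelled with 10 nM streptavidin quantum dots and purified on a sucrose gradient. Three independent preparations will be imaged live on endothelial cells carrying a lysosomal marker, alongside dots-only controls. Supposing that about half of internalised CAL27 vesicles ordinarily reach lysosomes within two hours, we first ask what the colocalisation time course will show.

The concentration of 30 mg/mL needs attention first. Assuming a PEG2000 conjugate of about 3 kDa, this is roughly 10 mM, whereas membrane labelling normally uses tens of micrograms per millilitre. Could six days of exposure change the vesicles that the cells release? At a trace dose, the lipid would be a minor membrane component and there would be little reason to expect different trafficking. At the stated dose, it is roughly a thousand times or more above its critical micelle concentration and greatly exceeds all the cellular lipid in the dish. It is likely to load membranes heavily, extract lipids and stress or kill the donors.

The resulting preparation would probably contain heavily PEG-coated vesicles and fragments from damaged cells. Washing and the gradient should remove most free micelles and dots, but cannot restore a normal vesicle surface or reliably exclude membrane fragments of similar density. Dense PEG tends to reduce uptake and masks the surface proteins that influence the route of entry. Dots-only controls would not reveal this, and all three preparations would share it.

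As written, the time course will probably show lysosomal colocalisation rising, since many internalised particles end up there. Its rate could be shifted either way, however, and even a value of 50% at two hours could not be attributed to normally released vesicles.

We will therefore check whether 30 µg/mL was intended and titrate around that dose, confirming that donor viability and vesicle yield, size and markers match untreated cultures. With those conditions met, we expect colocalisation to rise from near zero to about half of internalised vesicles by two hours, and will read that as the ordinary delivery rate. Material made at 30 mg/mL will not be used for this estimate.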